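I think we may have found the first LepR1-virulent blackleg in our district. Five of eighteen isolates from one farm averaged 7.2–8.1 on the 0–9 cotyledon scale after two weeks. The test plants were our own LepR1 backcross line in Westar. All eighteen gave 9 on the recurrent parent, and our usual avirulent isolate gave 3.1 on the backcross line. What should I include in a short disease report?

The report needs one more experiment. In Westar-derived plants, LepR1 may restrain some avirulent isolates well and others hardly at all. An isolate that would score 3 or 4 in a stronger background can reach 7 or 8, even while your usual control looks perfect. Your five are therefore undetermined.

1. Obtain verified, homozygous LepR1 seed in a strongly expressing background such as Topas, plus the parent without the gene.
2. Inoculate both with the five isolates, several avirulent references and a virulent reference. On the LepR1 line, the references should give about 2–5 and over 8, respectively.
3. Read roughly 32 lesions from eight seedlings per pairing at 10 and 14 days, watching for mixed reactions or late collapse. Redo any test in which the parent fails to pass about 8.
4. Report virulence where the LepR1 line is nearly as diseased as its parent, and avirulence where it clearly resists.

Hold back any claim of breakdown until then. Even confirmed cotyledon virulence would leave field performance to be assessed.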